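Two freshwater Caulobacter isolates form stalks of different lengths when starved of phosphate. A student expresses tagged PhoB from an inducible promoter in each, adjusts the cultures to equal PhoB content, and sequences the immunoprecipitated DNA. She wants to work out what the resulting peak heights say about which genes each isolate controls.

ChIP reads accumulate where protein occupied DNA during crosslinking. With total regulator T and phosphorylated fraction f, two pools contribute: fT and (1 − f)T. At low occupancy, a simplified site signal is background + T[af + b(1 − f)], where a and b describe each form's binding.

Fixing T leaves f free to differ, potentially about fivefold. Where a exceeds b, the less phosphorylated isolate can lose peaks. Where b exceeds a, the other can. Counting peaks therefore cannot reveal activity.

It follows that she must measure f and vary T. Raising T can lift weak sites but also background, so both isolates need replicated, controlled ChIP-seq at two doses about fourfold apart. For each, she should obtain f from cold, unboiled extracts as shifted Phos-tag signal over total signal. Sites clearing identical thresholds in each isolate at either dose count as shared. She should then compare individual enrichments against f, keeping promoters and non-promoter sites apart.

Experimental support varies between labs, so she should test these predictions in a kinase mutant of the more phosphorylated isolate.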